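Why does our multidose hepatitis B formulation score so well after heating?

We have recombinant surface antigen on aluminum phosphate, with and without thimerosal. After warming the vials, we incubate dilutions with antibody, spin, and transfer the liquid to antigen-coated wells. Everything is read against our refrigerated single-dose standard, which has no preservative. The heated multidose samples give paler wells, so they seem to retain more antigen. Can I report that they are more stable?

Not yet. Spinning removes the aluminum, but thimerosal stays dissolved and enters the wells. There it can lower the maximum signal and change the slope, apparently by affecting the coating antigen or antibody. Your standard would translate that lost color into extra antigen.

First overlay unheated curves of both formulations, fitted freely. Look especially at the dilute end, where the signal levels off. I can't say how large the effect is with your reagents, so also run antigen-free placebo dilutions.

Then repeat the experiment with a 4 °C control for each formulation, identical in antigen, adjuvant, buffer and preservative. Dilute it exactly like its heated partners and run them together. With x as nominal concentration, fit the control to:

OD = bottom + (top − bottom)/(1 + (x/EC50)^slope)

Carry its top, bottom and slope over to that formulation's heated samples only, and confirm that they fit. Percent remaining is 100 × control EC50/heated EC50.

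Simply dividing your existing numbers by their starting values may leave the bias in place, because curves of different shapes do not differ by a constant factor.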